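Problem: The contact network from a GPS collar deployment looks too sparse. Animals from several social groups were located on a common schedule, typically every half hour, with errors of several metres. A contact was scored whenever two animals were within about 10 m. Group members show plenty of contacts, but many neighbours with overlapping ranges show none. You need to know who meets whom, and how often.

Your contact distance is close to the GPS error, and some animals travel together. Interpolation will reveal brief meetings between neighbours, but separately smoothed tracks can shift companions out of contact. Those losses can outweigh the gains. Because the shifts persist, accepting any close minute in a window may not help.

1. Fit a continuous-time movement model to each animal, predict on a shared one-minute grid, and compare displacements from the fixes with your threshold.
2. Score each original fix interval once if any minute is within the threshold.
3. For every pair, compare positive intervals per day with raw contacts per day. Tally pairs gained, lost, increased and decreased, separately within and between groups.
4. Where rates fall, inspect predicted separations at the times of raw contacts, and report both rates.
5. Repeat at 5 and 15 m and with other model fits.

Use the predictions to find and locate rare links. Neither rate is ground truth, so measure missed and false contacts by thinning fine-scale or simulated tracks that include companions.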